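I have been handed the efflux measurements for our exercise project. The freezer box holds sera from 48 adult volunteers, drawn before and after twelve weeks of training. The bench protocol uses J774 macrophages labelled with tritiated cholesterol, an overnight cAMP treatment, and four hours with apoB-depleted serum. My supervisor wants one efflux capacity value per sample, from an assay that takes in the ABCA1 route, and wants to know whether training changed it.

Before I lay out plates, I should settle whether total efflux will mean what we want it to mean. It misleads when the acceptor is apoB-depleted mouse serum and the total is read as ABCA1 activity. There, ABCA1 may supply only about a tenth of the signal, and I would need every serum on both treated and untreated cells to estimate it.

These sera came from people. With human serum, ABCA1 contributes substantially to efflux from cAMP-treated cells, and our question concerns overall capacity. The usual protocol fits, so I will follow it.

1. I will add 0.4 volumes of 20% PEG 8000 to each serum, spin down the apoB lipoproteins, and keep the supernatant.
2. I will label the cells, treat them with 0.3 mM cpt-cAMP for 16-18 hours, and wash them.
3. I will apply each supernatant at 2.8%, equivalent to 2% serum, to triplicate wells for four hours. Both samples from a volunteer will share a plate, so that plate differences cannot pass for a training effect.
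4. Each plate will also carry serum-free blanks and our pooled reference serum, with the routine apoA-I induction control in each run.
5. I will count the medium and cells, calculate 100 × medium counts / (medium + cell counts), and subtract the blank.
6. I will average the triplicates and divide by the plate's reference value.
7. I will subtract each volunteer's baseline from their final value and report the mean change with its confidence interval. The volunteers are my replicates.

The result will go into the report as the cholesterol efflux capacity of apoB-depleted serum from cAMP-treated J774 cells. That is the quantity my supervisor asked for, and I can start seeding plates for it this week.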